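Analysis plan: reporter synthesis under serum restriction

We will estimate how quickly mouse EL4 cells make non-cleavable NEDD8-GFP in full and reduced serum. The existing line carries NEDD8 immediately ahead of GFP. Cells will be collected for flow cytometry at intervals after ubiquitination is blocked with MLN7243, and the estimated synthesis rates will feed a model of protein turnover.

Primary measure. Rates will come from the initial slope of intact fusion, near 36 kDa, on linear-range GFP blots loaded by cell number. Free GFP, near 28 kDa, will be scored separately. Any residual degradation makes these slopes lower bounds on synthesis. The direct fusion fluoresces weakly per molecule in EL4, so converting flow slopes with an ordinary GFP calibration would understate accumulation about fivefold.

Replacement reporter. For single-cell estimates, we will insert SIINFEKL at the NEDD8-GFP junction. This version is still degraded quickly and responds to MLN7243 with far more fluorescence for a similar amount of protein.

Acceptance test. The replacement and a reliably fluorescent, destabilized GFP with ubiquitination-dependent turnover will each receive 10 µM MLN7243 or DMSO for 3 h. From paired flow and blot aliquots, we will calculate:

R = (treated fluorescence − DMSO fluorescence) / (treated protein − DMSO protein).

Flow will be accepted if intact fusion accumulates and the two R values are similar. A severalfold lower R or predominant cleavage will trigger a junction redesign. Flat flow traces will always be checked by blot.

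Until the replacement passes, only blot-derived rates will enter the model.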